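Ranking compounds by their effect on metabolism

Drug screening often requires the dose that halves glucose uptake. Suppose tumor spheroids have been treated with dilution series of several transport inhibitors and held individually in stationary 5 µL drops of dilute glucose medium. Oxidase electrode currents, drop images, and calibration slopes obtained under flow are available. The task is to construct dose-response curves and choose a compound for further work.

Before fitting any dose-response curve, establish whether the current follows glucose. Run the assay with an enzyme-free, hydrogel-coated electrode in each drop, and leave some drops without tissue. Oxidase sensors respond to hydrogen peroxide, which can collect in stationary liquid. The resulting underestimate of uptake can distort both the untreated reference and the apparent potency.

Where enzyme-free current is minor and evaporation explains any change in the blanks, the calibration slope will serve. Where peroxide contributes heavily, treat it as a second species:

1. Measure its clearance constant, kP, in an unperfused peroxide-only drop.
2. Collect hours of spheroid data between two calibrations.
3. Scale background-subtracted current by the remaining volume fraction, V/V0.
4. Fit a·exp(−kP·t) + c·exp(−kt).
5. Calculate the tissue constant, kS ≈ k − S/(F·V0), using calibration slope S and Faraday's constant F. This assumes a thin coating.

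Plot kS, relative to untreated spheroids, against dose. The analysis requires well-mixed drops and first-order uptake, and it lacks independent validation. Confirm the ranking by assaying leftover glucose.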